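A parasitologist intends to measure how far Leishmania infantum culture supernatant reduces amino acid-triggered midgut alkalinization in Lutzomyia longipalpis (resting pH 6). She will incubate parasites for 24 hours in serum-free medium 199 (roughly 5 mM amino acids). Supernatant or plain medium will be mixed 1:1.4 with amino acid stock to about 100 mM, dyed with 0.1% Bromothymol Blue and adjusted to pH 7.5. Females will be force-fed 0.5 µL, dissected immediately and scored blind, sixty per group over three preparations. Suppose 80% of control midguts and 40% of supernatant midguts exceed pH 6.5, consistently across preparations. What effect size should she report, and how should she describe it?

Let's start with what medium 199 brings besides being a vehicle. Its amino acids could trigger alkalinization, and the parasites will consume some. But 5 mM diluted 2.4-fold is about 2 mM out of 100, so even complete depletion changes the stimulus by roughly 2%, far too little to plausibly halve the response.

Next we have its buffers and the acids parasites release. Both meals are adjusted to pH 7.5, removing the starting pH difference, and both contain the same proportion of medium. Buffer capacity could differ somewhat, but organic acids such as acetate and succinate buffer little above pH 6.5, so we have no good reason to expect a gap this large. Any phenol red is shared too, and is roughly a hundredfold less concentrated than the Bromothymol Blue.

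So we can take the comparison as it stands. She should report a 40 percentage point reduction in midguts exceeding pH 6.5, from 80% to 40%, with a rough 95% interval of 24 to 56 points. That is a risk ratio of 0.5. We would say that parasite-conditioned medium halved the proportion of midguts scored as alkalinized after amino acid feeding, relative to plain medium. This measures how often the threshold is crossed, and gives neither the size of the pH shift nor the identity of the active component.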